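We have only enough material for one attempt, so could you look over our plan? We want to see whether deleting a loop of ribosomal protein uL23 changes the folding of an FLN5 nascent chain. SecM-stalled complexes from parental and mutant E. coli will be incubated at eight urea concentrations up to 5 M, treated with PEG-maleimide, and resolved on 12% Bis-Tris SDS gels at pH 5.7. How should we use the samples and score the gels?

Budget for two lanes per sample, and move most of your concentrations below about 3 M. Ribosomes dissociate in high urea, so higher points need separate evidence of integrity.

The second lane matters because SecM-stalled FLN5 peptidyl-tRNA dips on these gels after exposure to intermediate urea. SDS does not reset it. You could easily take that dip for unfolding or degradation and blame the deletion.

1. Finish the urea incubation, label, and quench. Freeing the chain any earlier could change its folding.
2. Digest half of each reaction with RNase A. Leave the rest untreated so you can still tell bound chains from released ones.
3. Run the halves in adjacent lanes and confirm that the untreated bands are higher.
4. Check that the digested bands are level. If they are uneven, investigate incomplete digestion, proteolysis or gel distortion.
5. Fit boxes to the labelled and unlabelled peptidyl-tRNA within each lane, since a fixed height loses signal.

Assign any dip that digestion removes to the tRNA, and compare the strains by labelled/(labelled + unlabelled).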